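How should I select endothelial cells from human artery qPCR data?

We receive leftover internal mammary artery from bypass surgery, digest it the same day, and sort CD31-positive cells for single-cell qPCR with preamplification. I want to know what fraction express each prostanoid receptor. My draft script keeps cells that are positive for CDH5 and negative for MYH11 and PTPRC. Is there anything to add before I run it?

**Best answer:** Change the MYH11 condition, because it could throw away all your endothelial cells. Cells freshly taken from a muscular artery may each carry a little MYH11 RNA, and preamplification turns that into a positive call.

Put some smooth muscle cells from the same specimens through your panel and compare the distributions. If almost all candidates have a faint signal, try this threshold:

cutoff = (median candidate Ct + median muscle Ct) / 2

Use it only if it lands in an obvious gap. Accept CDH5-positive cells with MYH11 undetected or a Ct above the cutoff, and label overlapping cells uncertain. Don't drop the filter altogether, since a tenth or more of sorted cells can be contaminants. Your PTPRC rule can stay unless it also shows widespread background.

Then check the accepted cells for endothelial ADGRF5 and ADGRL4 and for low or absent muscle markers. LGR6 and MRGPRF serve in mouse, but test them in your human reference. A cell strong for both lineages may be a doublet.

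This advice rests on limited mouse aortic evidence. If your candidates are mostly MYH11-negative, your original rule is fine.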